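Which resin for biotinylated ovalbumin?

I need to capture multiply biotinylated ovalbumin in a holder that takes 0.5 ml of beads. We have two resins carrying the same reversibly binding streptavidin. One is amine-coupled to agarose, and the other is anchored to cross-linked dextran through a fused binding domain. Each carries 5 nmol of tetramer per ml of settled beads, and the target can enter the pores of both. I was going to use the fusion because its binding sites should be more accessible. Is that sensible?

Best answer: Yes, use the fusion. Capacity per millilitre is ligand density multiplied by targets bound per ligand. An oriented resin can lose when its bulky anchor fills the beads at a much lower molar density than chemical coupling achieves. Both of yours carry 5 nmol/ml, so that disadvantage is absent and binding per tetramer decides the matter. Random amine coupling can block or damage sites, which the fusion should largely avoid. Pack your 0.5 ml with it, and check the flow-through on the first run as you normally would.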